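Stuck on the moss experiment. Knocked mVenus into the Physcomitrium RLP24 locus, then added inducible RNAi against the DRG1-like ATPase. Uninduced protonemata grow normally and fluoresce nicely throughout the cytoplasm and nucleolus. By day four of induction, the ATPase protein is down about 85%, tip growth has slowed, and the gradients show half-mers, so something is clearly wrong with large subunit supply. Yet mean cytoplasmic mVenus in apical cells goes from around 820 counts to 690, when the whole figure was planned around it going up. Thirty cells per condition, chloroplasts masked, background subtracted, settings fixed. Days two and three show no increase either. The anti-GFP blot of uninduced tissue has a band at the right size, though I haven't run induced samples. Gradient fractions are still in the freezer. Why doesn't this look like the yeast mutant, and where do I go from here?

My best bet is that the block is working, but RLP24 is the wrong reporter to show it. In yeast, Rlp24 is mainly nuclear, so trapping it on exported particles produces an obvious change. Your moss already has plenty in the cytoplasm. If much of that is free, the pool on pre-60S particles could grow even as the total falls. Slower growth could explain the 16% drop through reduced RLP24 production.

The answer is probably in your freezer. Blot the uninduced and induced fractions with anti-GFP, including the top of the gradient, and probe for a core 60S protein too. TCA precipitation helps with dilute fractions. More RLP24 per 60S subunit, with a smaller free share, would support failed release. That normalisation matters because the half-mers suggest you have fewer subunits. If these were whole-cell lysates, confirm with a cytosolic extract, checking histone H3 for nuclear contamination.

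Run total extracts from both conditions alongside, because the next likeliest explanation is loss of the fusion itself. Less full-length protein means reduced synthesis or increased turnover, which RT-qPCR will help separate. A band near 27 kDa means free mVenus is contributing to your images, so rely on the full-length band instead.

For imaging, I'd tag moss NOG1 at its N terminus in another colour, with BUD20 as a fallback. Judging from yeast, both leave the particle only after RLP24, so the block should raise their cytoplasmic signal. NOG1 suits this job in Arabidopsis, but moss may differ, so first check that it is nucleolar with a dark cytoplasm in uninduced cells.

Meanwhile, reanalyse your existing images from days two to four for the nucleolar to cytoplasmic ratio. Failed recycling could drain the nucleolus, though so could reduced synthesis. Mask vacuoles as well, since slowing apical cells often become more vacuolated, which lowers the mean. Use independent cultures as your replicates.

If neither RLP24 binding nor NOG1 localisation changes, the remaining 15% of the ATPase may be enough for release, or the moss protein may act at another step. Half-mers alone don't identify which. I'd then try an inducible ATP hydrolysis mutant and test whether it pulls down RLP24.

For now, plan the figure around the gradient blot, with NOG1 imaging as support, since other maturation defects could also trap NOG1.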